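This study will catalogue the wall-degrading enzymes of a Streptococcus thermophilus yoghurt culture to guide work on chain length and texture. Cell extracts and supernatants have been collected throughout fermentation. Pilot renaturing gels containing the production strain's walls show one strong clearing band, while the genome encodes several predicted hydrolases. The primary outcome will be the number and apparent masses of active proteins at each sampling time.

Score bands on autoclaved cells of a poorly cross-linked derivative of the production strain. Normal walls can conceal minor enzymes, probably by remaining connected after cleavage, and unrelated strains may be poorer substrates.

Muropeptide analysis will verify the reduced cross-linking. Every sample will run on derivative and parental cells, prepared identically, each with and without acid stripping. Both treatments will count, because losing wall polymers activates digestion in some cases and prevents it in others. The parental comparison will test a benefit so far supported by one enzyme elsewhere. Missing bands will be recorded as undetected.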